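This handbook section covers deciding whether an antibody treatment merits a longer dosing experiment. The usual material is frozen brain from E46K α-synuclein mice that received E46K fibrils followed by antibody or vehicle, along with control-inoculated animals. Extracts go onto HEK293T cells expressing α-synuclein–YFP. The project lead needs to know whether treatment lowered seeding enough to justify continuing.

1. **Use full-length E46K,A53T α-synuclein–YFP.** The E46K-only reporter can miss these seeds entirely, leaving both groups at background and hiding any benefit. Slow aggregates may be outpaced by cell division, so E46K is thought to supply fit and A53T speed.
2. Pilot E46K reporters with and without A53T on vehicle-group brain with confirmed aggregates, keeping whichever best separates it from controls. Support for the double mutant is narrow, and recombinant fibrils can seed lines that brain extracts cannot.
3. At about four days, divide total aggregate fluorescence by cell count. Give each line its own control-brain baseline, since backgrounds differ severalfold.
4. Check negative animals by staining for phosphorylated α-synuclein and blotting for insoluble total α-synuclein. Aggregates without signal suggest reporter failure.
5. Calculate injected mass × fraction of brain per well ÷ well volume. This must lie well below the detection limit from a fibril titration, or leftover inoculum could explain positives.
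6. Judge the antibody only once vehicle brains read clearly above background, because otherwise no reduction can be seen.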